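A preparation that has not been stabilised continues to change until it is measured. Antigen-coated beads for antibody assays can drift over weeks in a refrigerator, probably because their attached proteins are unstable. Some signals climb while others sink, so no single correction repairs them.

Similarly, a surface protein on respiratory syncytial virus refolds spontaneously. After a few refrigerated days, antibodies may find little of its original shape, although the protein is still there. Both assays end up partly reporting the material's age.

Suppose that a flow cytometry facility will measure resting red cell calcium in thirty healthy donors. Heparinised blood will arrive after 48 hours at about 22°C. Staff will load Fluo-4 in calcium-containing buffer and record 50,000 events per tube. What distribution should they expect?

These cells also age unprotected. Where the beads and virus lose native protein, warm red cells lose glucose and ATP, probably impairing their ability to keep calcium out. By microscopy this can raise resting fluorescence, although laboratories disagree. In cytometry, a shift towards bright cells is an untested suspicion, but it would make healthy donors look abnormal.

Unlike those antigens, the calcium signal can be protected by refrigeration over the period needed. Collect into citrate-phosphate-dextrose-adenine (CPDA), which supplies fuel, and ship at 4°C without freezing. Wash and load with glucose and calcium present. Beforehand, run both handling methods through the cytometer fresh and at 24, 48 and 72 hours, dividing each reading by that donor's fresh value.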